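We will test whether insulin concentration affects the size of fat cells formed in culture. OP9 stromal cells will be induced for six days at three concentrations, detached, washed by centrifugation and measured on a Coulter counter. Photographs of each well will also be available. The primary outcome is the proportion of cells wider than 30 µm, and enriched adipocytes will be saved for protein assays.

No fraction will be discarded before inspection, because cultured adipocytes may sink or float. We expect six-day OP9 pellets to contain every stage, about 7–40 µm, including many cells above 35 µm, so skimming could miss our outcome entirely. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and the difference is unexplained.

For each concentration, we will reserve a mixed, unspun aliquot and spin the remainder gently. We will examine pellet, supernatant and surface microscopically for nucleated, lipid-rich cells, judging maturity from diameter and droplet morphology together.

Evidence for pelleting is qualitative, so we will compare pellet counts and diameters with the aliquot, correcting for volume. A deficit above 30 µm will prompt a search of the upper fractions for intact cells and for free lipid, which suggests rupture. Treatments will be compared only after this check.

For protein assays, any floating layer will be harvested and washed. Pelleted adipocytes will be separated gently by size on a micropillar array calibrated with our cells, since conventional fluorescence sorting can lose half or more of the large ones.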